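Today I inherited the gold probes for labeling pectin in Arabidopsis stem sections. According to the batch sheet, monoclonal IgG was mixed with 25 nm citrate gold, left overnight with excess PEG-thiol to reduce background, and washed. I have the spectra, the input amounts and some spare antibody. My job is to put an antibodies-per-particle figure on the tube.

These probes carry whatever survived backfilling and washing. Excess thiol overnight can leave adsorbed antibody undetectable, even antibody applied first at partial coverage, so I cannot quote the input.

I'll react spare IgG overnight with sulfur-terminated orthopyridyl disulfide-PEG-succinimidyl valerate (5 kDa, 2.5 equivalents, pH 8.6, 4 °C), then repeat the preparation, anticipating roughly half retained. Since reports conflict, I'll check old and new probes by DTT/SDS stripping and a gel with matching standards. The label gets moles of recovered antibody divided by moles of particles, or an upper bound if nothing shows.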